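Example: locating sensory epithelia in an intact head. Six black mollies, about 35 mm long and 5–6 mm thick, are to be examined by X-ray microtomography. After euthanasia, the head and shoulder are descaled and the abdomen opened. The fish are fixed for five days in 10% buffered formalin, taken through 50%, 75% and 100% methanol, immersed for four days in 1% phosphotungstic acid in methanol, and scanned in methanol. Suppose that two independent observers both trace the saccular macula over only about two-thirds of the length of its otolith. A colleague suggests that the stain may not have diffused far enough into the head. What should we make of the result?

Let's sketch the route the stain takes. Phosphotungstic acid is bulky and binds tissue as it advances, so poor penetration is a fair concern. Here, though, the centre is at most about 3 mm from the surface, the scales are off, the gill and mouth cavities offer shorter routes, and we have allowed four days. We also see stained macula, so the reagent has reached the ear. To hide the remaining third, the front would have to stop partway along this small structure at a similar place across the fish. That seems unlikely, and it would leave a zone of poor contrast extending into the neighbouring brain, which we can check in the existing scans.

Could methanol have shrunk the epithelium against the rigid otolith? Probably somewhat, but it would have to lose a third of its length, which is a lot for fixed, attached tissue.

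Now we draw the anatomy. The macula faces the sulcus, a groove on the otolith's medial side, and need not reach the otolith's ends.

We should therefore read the result as real anatomy: the macula is shorter than its otolith. We can report about two-thirds as the ratio in fixed, dehydrated specimens, with no reason here to restain.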